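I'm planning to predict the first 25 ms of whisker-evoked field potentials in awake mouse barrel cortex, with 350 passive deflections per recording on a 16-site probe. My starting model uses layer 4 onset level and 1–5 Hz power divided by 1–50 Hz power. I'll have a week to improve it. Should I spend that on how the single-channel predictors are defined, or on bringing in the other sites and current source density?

Best answer: Look at where your definitions came from. One contains a cutoff that was settled in a different kind of experiment and has since become a habit. Such a cutoff reflects what varied in the original experiment. If other things vary in yours, useful information can be lost before fitting begins.

The 5 Hz cutoff suits anesthetized cortex. An awake mouse moves between quiet and active states that differ up to about 20 Hz, which probably explains why that cutoff costs predictive power. Keep it, and you could spend the week on spatial features and still underestimate predictability by about a third.

Work on the single channel. You couldn't deduce this from first principles, but in this preparation extra channels bring no gain and current source density predictors do worse, while tuning the numerator band usually helps substantially.

For each recording, lock away 105 trials. With the other 245, compare bands by five-fold cross-validation, leaving the denominator alone. Try several lower limits beginning at 1 Hz, and upper limits from 5 to at least 40 Hz. The optimum is typically about 1–27 Hz and sometimes extends to 40 Hz, so a cautious search ending at 10 Hz will usually miss it. Finally, score your choice against 1–5 Hz on the locked trials, checking that the improvement exceeds two resampling standard errors and that shuffling abolishes prediction.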